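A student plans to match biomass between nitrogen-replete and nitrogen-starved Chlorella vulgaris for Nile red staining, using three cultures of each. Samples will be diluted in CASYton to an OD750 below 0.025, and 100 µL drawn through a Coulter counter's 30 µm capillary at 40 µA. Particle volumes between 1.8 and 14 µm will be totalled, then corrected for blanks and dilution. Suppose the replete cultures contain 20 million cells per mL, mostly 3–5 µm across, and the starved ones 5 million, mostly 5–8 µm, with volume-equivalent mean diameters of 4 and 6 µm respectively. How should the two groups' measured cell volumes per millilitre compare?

Let's start with number times volume. A 4 µm sphere holds about 33.5 fL and a 6 µm sphere about 113 fL, so each starved cell is 3.4 times larger, but we have a quarter as many.

Would the counter treat the groups differently? Starved cells contain more lipid and starch, but an intact membrane already excludes the current, so the contents barely affect the pulse. Differences in wall thickness or shrinkage in CASYton might shift the ratio slightly, but these are unlikely to rival the size difference, especially if we measure promptly. Both populations also sit comfortably within our window.

Could two cells pass together? At this dilution we have roughly a few hundred thousand cells per mL and a sensing zone of tens of picolitres, so coincidence is around a percent or two. Merged pulses largely preserve total volume anyway.

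We should therefore measure about 0.67 µL of cells per mL in the replete cultures and 0.57 µL in the starved ones, which is about 16% lower despite the fourfold difference in count. To match biomass as cell volume, we take about 1.2 mL of starved culture for each 1 mL of replete culture.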